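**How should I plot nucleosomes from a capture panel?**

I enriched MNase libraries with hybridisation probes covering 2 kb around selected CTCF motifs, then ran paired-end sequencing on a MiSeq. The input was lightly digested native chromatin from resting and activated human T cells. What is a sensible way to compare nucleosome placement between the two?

Most people would start by keeping 130–200 bp inserts, but CTCF-bound sites can produce 122–137 bp pieces, so factor may pass for nucleosome. Capture does not change that.

Plot those short pieces separately, map flanking nucleosomes with 162–188 bp, and skip the intervening 147 bp class. Evidence across labs is inconsistent, so verify the split by plotting size against motif distance in your best-bound sample.

The central pieces might include fragile nucleosomes. Get H3 ChIP from mild and stronger digests, plus CTCF ChIP from both states, before labelling them or concluding that binding dropped.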